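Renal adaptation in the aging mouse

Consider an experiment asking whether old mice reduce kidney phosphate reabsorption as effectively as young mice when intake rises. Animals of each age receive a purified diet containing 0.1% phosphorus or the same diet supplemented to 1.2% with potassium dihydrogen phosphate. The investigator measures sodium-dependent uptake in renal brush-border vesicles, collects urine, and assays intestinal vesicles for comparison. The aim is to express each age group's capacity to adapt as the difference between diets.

A phosphate supplement must be chosen for its acidity as well as its phosphorus content. At blood pH, about four in five dihydrogen phosphate ions surrender a proton, so this design imposes approximately 280 mmol of acid per kilogram of food. Controls containing sodium or potassium chloride do not reproduce that load. An apparent age difference in phosphate adaptation could thus reflect a difference in handling acid.

The remedy is to combine monobasic and dibasic salts so that the diets share one pH. The required molar fraction of dibasic salt is 1/(1 + 10^(pKa − pH)). An effective pKa near 7 gives about 0.6 at pH 7.2, and a starting recipe for the 1.2% diet is 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Because other ingredients also buffer, every finished diet, including the base, is measured in a standardized water slurry and adjusted to agreement.

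Several controls complete the design. Sodium and potassium are calculated and either balanced or tested separately, the blend itself providing nearly 2% potassium. Urine pH and blood bicarbonate reveal whether metabolic acid load still differs. Feeding schedules and sampling delays are kept uniform, and food is weighed on the day of the switch to establish the true phosphorus dose. Lower renal uptake and higher urinary phosphate in the young mice confirm that the treatment works. Transporter abundance is no substitute for these functional measurements.

The intestinal samples need particular care. Paradoxically increased uptake has been reported in rats on acidic high-phosphate diets but was not reproduced at matched pH. The support is modest, laboratories vary, and mice may behave differently. Any increase should therefore be checked by feeding low, acidic high and matched high diets simultaneously under cation control. Phosphate is supported if both high diets produce it, and the formulation is implicated if only the acidic one does. Without that comparison, the finding belongs to the named diet. In either case, vesicles give no information on absorption between cells.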